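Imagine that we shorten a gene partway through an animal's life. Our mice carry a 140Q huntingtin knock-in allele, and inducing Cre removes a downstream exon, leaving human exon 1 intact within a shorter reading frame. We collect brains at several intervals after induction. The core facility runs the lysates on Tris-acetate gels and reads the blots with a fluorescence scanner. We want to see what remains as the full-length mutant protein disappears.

Many of you would order 1C2, reasoning that 140 glutamines make an enormous target. Yet at knock-in levels it can leave the exon 1-sized product undetected, and you would conclude that nothing remains. A scanner cannot report an antibody that never bound.

So order mEM48, and try it first at 1:50. It shows you soluble fragment within the lane and aggregates at the top, provided you transfer the top too. Ask the facility for nitrocellulose. Low-fluorescence PVDF sounds attractive, but PVDF can lose this fragment while keeping longer forms.

Now, where do you look? On a Tris-glycine gradient, the answer would be about 50 kDa. On these Tris-acetate gels, it may be about 100. Don't mistake that for the longer protein your allele predicts, which may never appear. Load brain from an exon 1 transgenic with a comparable repeat, and let that lane locate your band.

Not every laboratory gets the same results, so try your antibody and membrane on positive and wild-type lysates before committing the time course.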